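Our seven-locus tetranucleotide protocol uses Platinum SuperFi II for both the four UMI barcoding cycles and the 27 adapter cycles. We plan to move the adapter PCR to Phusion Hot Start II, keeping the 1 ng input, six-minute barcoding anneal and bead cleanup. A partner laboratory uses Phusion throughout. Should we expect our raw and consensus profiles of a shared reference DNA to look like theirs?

You are matching the long stage of a process while leaving its brief opening stage different. Length is an unsafe guide to influence in serial copying, since everything downstream inherits what the first rounds produce. A majority vote cannot repair an error that most of the voters have inherited.

Your opening stage remains with SuperFi II, and the inherited error is stutter, mostly products one repeat short. Expect more of it than your partners see. You could easily blame your sequencer or handling, or call false alleles if you borrowed their cutoffs.

The sizes have to be learned by measurement. Putting Phusion in the adapter PCR removes only about a quarter of raw stutter, while putting it in barcoding removes about half. Consensus lowers stutter about threefold but retains the twofold gap between barcoding enzymes. That gap has no known explanation, as both proofread and carry DNA-binding domains, and it may vary with lot.

Change the barcoding step first, using 0.1 U of Phusion in 10 µL with its own buffer. Run your reference DNA both ways with one adapter enzyme, and reset each locus's raw and consensus thresholds from the results.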